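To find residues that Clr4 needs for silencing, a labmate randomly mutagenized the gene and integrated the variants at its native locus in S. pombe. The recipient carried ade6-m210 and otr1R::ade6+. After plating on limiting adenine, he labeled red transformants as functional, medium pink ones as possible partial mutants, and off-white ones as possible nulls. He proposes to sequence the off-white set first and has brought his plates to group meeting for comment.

His sorting is reasonable, and he can sequence the off-white set as proposed. The time to question such a scale is when the endogenous ade6 gene carries the DN/N deletion. A clr4 null is plainly pink in those cells, so real nulls would be filed as partial mutants, while whiter colonies might owe their appearance to something else, such as a chaperone defect. His recipient has the missense allele ade6-m210, where a null is expected to be faintly pink or almost white. Nothing needs relabeling.

When he purifies the clones, he should streak the unmutagenized parent and a clr4∆ strain with the same ade6 allele on the same plate, and compare them after four days at 30 °C. Published descriptions of the colors do not fully agree, and this checks the scale under his own conditions.

Color only nominates candidates. Before calling any variant a null, he should show that tlh transcripts rise strongly and that H3K9me2, measured against act1, drops to background at both dg and tlh.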